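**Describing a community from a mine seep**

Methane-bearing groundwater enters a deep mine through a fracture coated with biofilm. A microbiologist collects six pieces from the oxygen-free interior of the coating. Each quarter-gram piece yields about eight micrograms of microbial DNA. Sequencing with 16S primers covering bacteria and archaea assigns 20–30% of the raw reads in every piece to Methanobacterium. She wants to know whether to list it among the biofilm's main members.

Amplicon data arise when PCR copies marker genes from all the suitable DNA in an extract, including any contributed by reagents and handling. Each source competes roughly according to how much template it supplies.

When a sample supplies almost none, as deep rock and groundwater often do, introduced DNA can become prominent. It can include methanogens, which contaminant lists drawn from bacterial surveys overlook. A claim of residence then requires sequenced controls that detect archaea, however suitable the chemistry.

Here, each piece supplied micrograms of microbial DNA. Trace background cannot plausibly provide a fifth or more of the reads against that much template. The percentages also precede filtering, so the deletion of other taxa has not inflated them. Despite its underground location, this is an abundant organism in a high-biomass material.

The microbiologist should therefore proceed normally. She should remove poor reads and chimeras, assign taxonomy, and divide Methanobacterium reads by total retained reads for each piece. She can list it as a main member and report its range as relative read abundance. Routine quality control is sufficient.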